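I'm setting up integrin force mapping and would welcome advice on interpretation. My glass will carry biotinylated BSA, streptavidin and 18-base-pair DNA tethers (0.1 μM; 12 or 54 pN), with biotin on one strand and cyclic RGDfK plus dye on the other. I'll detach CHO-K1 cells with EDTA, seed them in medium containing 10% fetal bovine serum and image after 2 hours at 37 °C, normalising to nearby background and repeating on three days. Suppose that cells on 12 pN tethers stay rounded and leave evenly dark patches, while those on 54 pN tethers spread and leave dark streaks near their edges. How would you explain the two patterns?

Both patterns most likely reflect tether rupture by integrins. The 12 pN tethers fail before cells can build stable adhesions, while the 54 pN tethers support spreading and break mainly where focal adhesions pull hardest.

Rupture releases the strand carrying RGD and dye, leaving a dark mark. On the weak tethers, early integrin tugging strips ligand across the contact area, so the cell loses its grip and stays round. On the strong tethers, adhesions mature and actomyosin concentrates force at the periphery, producing streaks. These are cumulative records over two hours, and the thresholds are nominal because rupture depends on loading time.

Could nucleases or proteases be removing the dye instead? Both surfaces present essentially the same DNA and streptavidin, so substantial digestion should also darken the whole footprint on 54 pN tethers and undermine spreading. Instead, those cells spread and leave localised streaks. Any serum nuclease acts across the field and is largely accounted for by your local normalisation. The dependence on tether strength supports the mechanical explanation.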